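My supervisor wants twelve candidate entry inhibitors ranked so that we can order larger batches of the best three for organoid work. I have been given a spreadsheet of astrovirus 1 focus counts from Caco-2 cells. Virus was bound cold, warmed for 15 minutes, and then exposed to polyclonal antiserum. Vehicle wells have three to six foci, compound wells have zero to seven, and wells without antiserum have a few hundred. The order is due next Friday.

Ranking these counts would mostly rank noise, because hardly any control virus has escaped. Fifteen minutes sounds ample for endocytosis, but astrovirus half-escape from serum can take about two hours, well beyond even genome release.

Before ordering, I will run vehicle from zero to four hours with our virus, cells and unchanged antiserum step, checking for near-complete neutralization at zero. I will bracket and interpolate the time when foci with antiserum divided by foci without it equals 0.5. Then I can retest all twelve there, normalize each to its own antiserum-free wells, and shortlist the lowest fractions.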